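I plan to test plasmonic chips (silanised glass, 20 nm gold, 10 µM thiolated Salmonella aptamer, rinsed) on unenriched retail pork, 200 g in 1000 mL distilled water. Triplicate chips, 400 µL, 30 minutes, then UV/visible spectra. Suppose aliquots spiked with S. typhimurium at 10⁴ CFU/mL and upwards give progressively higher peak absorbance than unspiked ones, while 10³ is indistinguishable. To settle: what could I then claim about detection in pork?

Your Salmonella enter a liquid already containing pork protein, fat and other bacteria, any of which could stick to the chip. That background is shared by spiked and unspiked aliquots, though, so it cannot readily explain a signal that rises with dose. Blocking may cost some sensitivity, but that cost is already included in your observed threshold.

At 10⁴ CFU/mL, each 400 µL portion offers the chip about 4,000 cells. Only some reach the gold within 30 minutes, and that loss is also included. The step your spike skips is release from the meat: naturally contaminating cells could remain attached and never enter the liquid. With 200 g in 1000 mL, your threshold corresponds to roughly 5 × 10⁴ CFU/g at complete recovery, and more if recovery is poorer.

You could claim concentration-dependent detection of spiked S. typhimurium in unenriched pork extract, with 10⁴ CFU/mL the lowest tested level detected and 10³ undetected. That is a sound proof of principle in this matrix. Claiming species selectivity would need comparable spikes of other bacteria, and a negative chip would not establish absence of Salmonella in 25 g, which requires enrichment.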